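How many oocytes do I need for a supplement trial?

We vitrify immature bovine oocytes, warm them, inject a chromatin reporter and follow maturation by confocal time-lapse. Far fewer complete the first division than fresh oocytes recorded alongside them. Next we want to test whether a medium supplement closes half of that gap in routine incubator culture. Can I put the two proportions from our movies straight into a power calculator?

Best answer: Not yet, because the gap you plan to halve may be smaller, or absent, in the incubator. Vitrified oocytes may suffer more from confocal exposure than fresh ones do, so recording them together does not cancel its effect.

Run a pilot with vitrified and fresh oocytes, all injected, and film only half of each. Assess polar bodies at the same hour, verifying with spreads. Base your calculation on the unfilmed proportions, allowing for their uncertainty. This matters most if your filmed fresh oocytes mature below your usual rate, but healthy ones are no guarantee.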